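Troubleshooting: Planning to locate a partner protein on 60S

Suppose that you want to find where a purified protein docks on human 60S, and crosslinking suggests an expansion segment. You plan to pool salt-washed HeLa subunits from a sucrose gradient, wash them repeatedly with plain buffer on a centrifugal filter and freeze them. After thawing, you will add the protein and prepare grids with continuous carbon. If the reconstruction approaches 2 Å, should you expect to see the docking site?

You may see a sharp core and very little at the site. Repeated washing removes sucrose, and frozen 60S prepared with little of it can aggregate and lose peripheral rRNA order despite the carbon. An empty region would then be poor evidence of either flexible binding or failure to bind.

To reduce this risk, replace the washes with a sixfold dilution in low-salt buffer containing 8.56% sucrose, for about 12% overall. Concentrate and snap-freeze. Counting the volume of added protein, make the final grid sample 200 nM in subunits and 1.2% in sucrose. Keep both levels, as it is unclear which stage matters.

Expect better dispersal, more uniform ice and better-ordered outer rRNA, though expansion segments will stay fainter than the core. The supporting evidence is limited and does not guarantee a visible partner.

If the site stays faint, prepare one pool both ways, check duplicate grids for aggregates, and compare equal-sized particle sets at about 6 Å. Attribute recovered density to preparation. If nothing changes, leave the site unassigned rather than declaring it naturally disordered.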